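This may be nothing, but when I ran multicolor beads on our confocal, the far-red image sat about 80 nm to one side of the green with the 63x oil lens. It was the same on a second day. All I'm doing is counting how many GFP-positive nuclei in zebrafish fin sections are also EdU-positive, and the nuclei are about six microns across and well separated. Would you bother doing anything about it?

No, I wouldn't bother. An 80 nm offset between green and far-red is normal for a confocal with a 63x oil lens. It is below the optical resolution and only about 1.3% of the width of your nuclei, so it can't move an EdU signal from one well-separated nucleus onto another. Getting the same value twice also suggests that the system is stable.

Go ahead and count. Identify the GFP-positive nuclei first, then score EdU within each outline using a consistent threshold, ideally set from a no-EdU section that went through the click reaction. Decide beforehand to include nuclei with clearly punctate EdU, since cells labeled in late S phase can show just a few spots.

Keep the bead images and note the offset. It would only need correcting if you later measured colocalization or distances between tiny structures such as nuclear foci.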